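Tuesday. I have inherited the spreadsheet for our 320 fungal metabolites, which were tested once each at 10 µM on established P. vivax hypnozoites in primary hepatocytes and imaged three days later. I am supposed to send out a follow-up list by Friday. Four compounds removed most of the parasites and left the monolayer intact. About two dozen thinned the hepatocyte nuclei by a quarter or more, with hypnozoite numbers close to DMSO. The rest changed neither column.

These numbers come from staining whatever has not been cleared, including damaged parasites. Clearance apparently needs healthy hepatocytes, so a toxic dose can push the count back up after a lower dose would have brought it down. If I send only the four obvious hits, I may throw away something selective that we simply overdosed. I will add those two dozen, plus anything else missing about 20% of its nuclei, for testing at 1 µM and 100 nM. Most will probably be plain poisons. I will keep any that repeatedly lower parasite counts with nuclei intact.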